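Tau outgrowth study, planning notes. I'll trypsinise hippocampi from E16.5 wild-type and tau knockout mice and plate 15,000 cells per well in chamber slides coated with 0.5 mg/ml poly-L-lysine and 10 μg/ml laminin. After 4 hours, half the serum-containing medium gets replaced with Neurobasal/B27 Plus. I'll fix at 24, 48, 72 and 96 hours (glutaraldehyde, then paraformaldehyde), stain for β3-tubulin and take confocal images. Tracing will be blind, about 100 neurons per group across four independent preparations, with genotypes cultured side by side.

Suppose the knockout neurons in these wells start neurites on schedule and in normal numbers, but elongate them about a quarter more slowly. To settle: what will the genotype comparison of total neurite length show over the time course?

If this experiment gave a false answer despite clean controls, I would look first at which neurons got traced. Assuming eight-well slides, you have roughly 200 cells per square millimetre, so axons will cross their neighbours by 72 to 96 hours. A tracer who skips tangled cells, or stops at the image edge, preferentially loses the longest arbours. That would trim wild-type lengths more than knockout lengths, and blinding would not reveal it.

To erase the difference, though, that selection would have to remove about a quarter of the wild-type mean while barely touching the knockouts. Both genotypes will have crossings, and young neurites can usually be followed through them. At 24 and 48 hours most arbours are still small. Some late compression is plausible, but losing the effect throughout is unlikely. Choosing cells by soma position, tiling the images and recording exclusions by genotype will limit it.

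I also considered whether laminin's strong growth stimulus could mask the loss of tau. That could matter when predicting whether a defect appears, but your supposed slowing already applies in these wells.

You should therefore see total neurite length rise in both genotypes, with knockouts shorter and the absolute gap widening over time. With equal onset and neurite numbers, knockout totals should be roughly 75% of wild type, for illustration 300 versus 400 μm. The gap may be hard to resolve at 24 hours, when neurites are short, and should be clearer from 48 hours onward.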